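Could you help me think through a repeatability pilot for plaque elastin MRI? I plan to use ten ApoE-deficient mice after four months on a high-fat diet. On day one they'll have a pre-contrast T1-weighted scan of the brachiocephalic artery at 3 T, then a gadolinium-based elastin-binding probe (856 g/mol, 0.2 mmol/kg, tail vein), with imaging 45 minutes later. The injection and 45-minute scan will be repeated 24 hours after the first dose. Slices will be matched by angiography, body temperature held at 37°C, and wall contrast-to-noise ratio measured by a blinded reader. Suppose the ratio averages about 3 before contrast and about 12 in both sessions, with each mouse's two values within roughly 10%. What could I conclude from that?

The scan responds to gadolinium in the wall regardless of when it arrived, so leftover probe could contribute on day two. However, a molecule this small clears rapidly through mouse kidneys and binds reversibly, so little should remain at 24 hours. Your numbers agree: retaining a quarter of the nine-unit enhancement would push the second reading to roughly 14 if the signals added. Saturated binding could hide that rise, but would still require unexpectedly long retention. A quick scan before the second injection would document washout.

Without any elastin binding, you would still see some enhancement from probe entering permeable plaque. Much of that should have faded by 45 minutes, so binding is the likelier main source of a fourfold rise, although this design does not test specificity, and normal media also contains elastin.

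You could conclude that the probe strongly enhances the wall and that the whole procedure, including reinjection and repositioning, repeats to within about 10% at 24 hours in this model. Carryover is unlikely to explain the agreement. Claiming that the ratio quantifies plaque elastin would take a separate comparison with histology.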